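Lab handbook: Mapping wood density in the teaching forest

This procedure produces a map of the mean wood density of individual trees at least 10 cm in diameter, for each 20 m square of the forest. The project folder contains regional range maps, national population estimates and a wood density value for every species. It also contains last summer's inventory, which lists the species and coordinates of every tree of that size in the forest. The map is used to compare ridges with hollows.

A hasty average of the species list would give one stray willow as much influence as forty oaks. Equal species weights are a sensible default when abundance must be guessed from population totals and range areas, because those guesses can add more error than they remove. Here, the inventory records every tree in every square, so ordinary abundance weighting is correct.

1. Assign trees to squares by their coordinates. This establishes local presence directly, making the range maps unnecessary.
2. Count the trees, n, of each species in each square. Use these counts as weights, since national totals cannot describe a particular ridge or hollow.
3. Attach each species' wood density, t, and resolve mismatched names so that no trees silently drop out.
4. Calculate Σnt/Σn for each square. Every tree then contributes once, as the question requires.
5. Leave treeless squares blank, because their mean is undefined.
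6. Show tree totals alongside the means before comparing terrain, so readers can see which values rest on only a few trees.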